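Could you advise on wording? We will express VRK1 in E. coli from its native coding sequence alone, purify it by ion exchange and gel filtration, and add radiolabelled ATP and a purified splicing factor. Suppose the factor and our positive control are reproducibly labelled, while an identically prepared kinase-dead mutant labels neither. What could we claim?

Whenever a recombinant enzyme gains a new substrate, I ask whether it carries anything that the natural one lacks. Extra domains can change which partners a protein engages while leaving its familiar activity intact. A GST-VRK1 preparation, for reasons still unsettled, can radiolabel histone H3 when the cleaved enzyme doesn't, and yet pass both of your controls. With a fusion, you would therefore need to remove or exchange the tag and compare both substrates.

That problem requires a tag, however, and your construct encodes only VRK1. You will already be measuring the form that cleavage is meant to provide.

Read the controls in the ordinary way. The known substrate shows that the enzyme works, and the dead mutant ties the labelling to its catalytic activity. Report that VRK1 directly phosphorylates the factor in vitro, give its efficiency relative to the known substrate, and leave its role in cells open.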